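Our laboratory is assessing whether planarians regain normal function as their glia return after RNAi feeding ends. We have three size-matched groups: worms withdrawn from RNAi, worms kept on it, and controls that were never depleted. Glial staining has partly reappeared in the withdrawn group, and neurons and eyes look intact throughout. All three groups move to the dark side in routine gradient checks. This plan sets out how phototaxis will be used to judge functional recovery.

Phototaxis scores from rested planarians can be close to normal even when glia are missing. A good resting score therefore cannot demonstrate recovery. We will instead ask how well performance survives sustained stimulation, which can delay or defeat depleted worms while sparing controls.

Each animal will first complete a five-minute run from the middle of a gradient shielded from outside light. It will then be shaken in planarian water for 20 minutes at 50 to 100 rpm, 25 to 30 centimeters below an LED lamp. Vessels, volumes and temperature will be held constant, and the challenge will be softened if it impairs spare controls in a pilot. The second run will follow without dark acclimation, with staggered starts ensuring a brief, uniform transfer. An unstimulated subset will be run twice to measure repetition effects.

Position will be scored every minute, with larger values toward the dark, and no animal will be excluded for failing to arrive. A mixed model with worm and batch effects will estimate the following contrast for each RNAi group:

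D = (group after − group before) − (control after − control before).

We will first examine the continuously depleted group. Unless its D is clearly negative, the assay has exposed no deficit against which to judge recovery. We will then calculate D for withdrawn worms minus D for depleted worms. A positive difference, with a confidence interval excluding zero, will support improvement.

Secondary analyses will compare group means with the midpoint by one-sample t-tests, with Bonferroni correction and without time zero. Speed and heading will separate locomotion from orientation, and final staining will document glial abundance.

This challenge rests on sparse evidence and has not been validated for recovery. Partial depletion may produce only a small deficit, so a D near zero will not establish complete restoration. Renewed gene activity in other tissues could also explain any improvement.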